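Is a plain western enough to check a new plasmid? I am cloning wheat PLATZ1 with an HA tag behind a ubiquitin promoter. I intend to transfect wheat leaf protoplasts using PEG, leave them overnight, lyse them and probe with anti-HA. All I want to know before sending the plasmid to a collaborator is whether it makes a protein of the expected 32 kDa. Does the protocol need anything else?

Your protocol is enough. Tagged PLATZ1 does go undetected in expanded leaves of stable wheat transformants, where the proteasome helps clear it, and that calls for sampling apices or young stems and trying MG132 on leaf cells. You are transfecting protoplasts transiently, though, and those give a strong band without inhibitor. Since size is your only question, they answer it directly. Run your lysate beside a mock transfection, an HA-positive control and a ladder, with no MG132. If a band near 32 kDa appears in your sample and is absent from the mock, send the plasmid.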